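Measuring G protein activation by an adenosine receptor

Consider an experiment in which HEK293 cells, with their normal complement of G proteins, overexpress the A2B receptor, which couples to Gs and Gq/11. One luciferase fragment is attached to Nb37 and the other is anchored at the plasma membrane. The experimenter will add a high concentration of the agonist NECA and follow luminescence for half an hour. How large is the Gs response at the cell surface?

The receptor's coupling to Gq/11 matters here. Although Nb37 is regarded as Gs-specific, in this system it also reports a Gq/11-dependent signal, so the total response overstates Gs activity.

Pretreat the cells with the Gq/11 inhibitor YM-254890 at 1 µM for 30 minutes at 37 °C, and keep it present during the read. Run 0.1% DMSO wells alongside, because the extra signal varies with receptor and compartment, and confirm that the inhibitor blocks a known Gq/11 response. Report both time courses, and take the response that survives inhibition as the Gs estimate.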